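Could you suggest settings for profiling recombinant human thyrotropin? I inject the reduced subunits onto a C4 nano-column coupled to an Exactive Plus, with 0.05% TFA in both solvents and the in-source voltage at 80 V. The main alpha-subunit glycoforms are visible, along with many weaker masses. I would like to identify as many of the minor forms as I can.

Some weaker masses may be TFA adducts despite your 80 V. Even 100 V can leave their share unchanged on this instrument.

Enable All Ion Fragmentation (AIF) at 10 eV. Although that is its minimum, activation in the collision cell can strip about nine-tenths of the adducts. If you can tolerate some subunit overlap, also exchange the TFA entirely for 0.05% difluoroacetic acid (DFA). Merely diluting TFA or mixing the two will not clear them.

Inject each condition three times and follow a high, an intermediate and a low glycoform. Total their three largest isotopes over their three largest charge states, reselected per condition. Compare those totals with satellites carrying one to three acid molecules, each adding 113.993 Da for TFA or 96.002 Da for DFA.

Keep whichever condition yields the most cleanly resolved glycoforms above a fixed threshold in every injection, provided AIF does not increase sialic acid loss (291.095 Da). Support for this comes from few setups, so verify both activation modes with matched on/off runs.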